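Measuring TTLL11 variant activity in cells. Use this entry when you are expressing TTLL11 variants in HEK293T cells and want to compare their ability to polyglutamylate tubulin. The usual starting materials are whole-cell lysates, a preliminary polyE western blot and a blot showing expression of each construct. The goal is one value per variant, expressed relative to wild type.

The essential task is to identify β-tubulin independently. PolyE also detects an unidentified TTLL11 substrate between α and β, which persists with binding-defective mutants and inflates their apparent activity.

1. Run wild type, empty vector, inactive E441G and binding-defective I594W. The last helps reveal the middle band. Subtracting the negative controls cannot remove it, because active TTLL11 creates its signal.
2. To separate the subunits, cast a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS of a suitable grade, such as Sigma L5750. Start at 150 V for 80 minutes in 50 mM Tris, 384 mM glycine and 0.1% SDS.
3. Set the load from a wild-type dilution series so that the signal is linear.
4. Probe with polyE, since GT335 misses TTLL11 activity in these cells.
5. Locate α and β with their own antibodies, ideally in a second channel on the same membrane. This matters most, because the first band under α may be the unidentified substrate.
6. Box α, the middle band and β separately to keep their signals apart. If they overlap, load less or run longer.
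7. Use β as the readout, because the mostly tyrosinated α is a poor substrate. Coexpress VASH2/SVBP if you need more α signal.
8. Correct for loading with R = β polyE/total tubulin. At comparable enzyme expression, report (R_mutant − R_empty)/(R_wild-type − R_empty), listing the middle band separately.
9. Verify that I594W loses tubulin signal but keeps the middle band. If it resembles wild type, recheck your boxes.
10. Interpret loss of tubulin signal alone as suggesting poor microtubule recognition. Loss of all three bands suggests faulty catalysis, folding or expression. Confirm key findings with purified enzyme and microtubules.

The middle band is documented only by qualitative overexpression blots, so map the bands again for any other enzyme or cell type.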